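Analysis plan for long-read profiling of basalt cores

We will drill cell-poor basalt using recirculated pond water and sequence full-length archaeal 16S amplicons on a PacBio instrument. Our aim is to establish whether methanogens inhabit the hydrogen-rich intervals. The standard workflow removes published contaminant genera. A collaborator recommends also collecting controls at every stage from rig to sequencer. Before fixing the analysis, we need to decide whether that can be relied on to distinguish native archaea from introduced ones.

Pond water will touch every core, and it can carry methanogens of its own. Methanogen sequences also occur in extraction blanks. Without controls, any unlisted ones would pass our filter and be counted as inhabitants of the basalt, whatever the read length.

Controls at every stage are a sensible way to look for introduced DNA, although they may not divide native from introduced archaea cleanly. We will adopt them and make "probable resident" our strongest designation.

We will collect drilling water and field blanks on each coring day, and include extraction and no-template blanks in each batch. Most importantly, all will receive the same reagent lots and archaeal primers as the cores, and will be sequenced whether or not a product is visible. We will compare counts of each exact variant across cores and controls before removing any genera.

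Variants comparably represented in controls, or from batches lacking usable controls, will be reported as unresolved, even in hydrogen-rich intervals. We will designate as probable residents only those recurring in cores and absent from both field and laboratory controls.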